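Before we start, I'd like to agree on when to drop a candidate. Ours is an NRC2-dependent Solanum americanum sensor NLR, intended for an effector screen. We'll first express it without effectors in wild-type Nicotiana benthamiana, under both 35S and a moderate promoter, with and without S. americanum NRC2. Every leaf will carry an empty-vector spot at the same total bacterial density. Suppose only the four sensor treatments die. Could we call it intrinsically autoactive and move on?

Damage from Agrobacterium itself would be the standard objection, but your density-matched spot answers that. Look instead at what all four treatments share: the introduced protein always has access to the host's versions of its working partners. When a component is grafted into a related system, those counterparts may take its resting state for a signal. Supplying the proper partner as well doesn't take the others away.

In your leaves, N. benthamiana's NRC helpers remain present whichever promoter you use, and whether or not you add the donor's NRC2. Four dead treatments could therefore be one mismatch seen four times. Calling the sensor intrinsically autoactive might throw away a working resistance gene.

A sensor from another species can activate these resident helpers with no effector, and the death can persist under a weaker promoter. The evidence covers very few sensors, so yours needs its own test. Express it alone in nrc2/3/4 plants beside wild type. If the knockout stays green while wild type dies, keep the candidate and replace the helpers.

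In the knockout, try 35S-driven S. americanum NRC2 with and without the sensor. Don't assume it will be silent, because some donor helpers also cause unwanted death. Confirm too that it supports a known compatible sensor and effector, since a broken construct would look just as quiet. If it passes, screen in the knockout with sensor, that helper and one effector per spot, starting at an OD600 of 0.2 and scoring at three days.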